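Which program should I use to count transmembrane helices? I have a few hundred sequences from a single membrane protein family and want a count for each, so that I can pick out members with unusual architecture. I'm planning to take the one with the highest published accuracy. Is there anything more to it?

Yes, because overall accuracy may not carry over to your family. For one set of human G protein-coupled receptors, certain well-scoring programs give wrong counts about half the time, and such errors would look like unusual architecture. Results also vary by lab, enough to flip rankings. Before adopting one program, try three or four in your own workflow on around 50 members with trusted counts. Look for about 90% agreement without a weak subfamily. Meanwhile, take your counts from Swiss-Prot or from CCTOP, a consensus guided by experimental evidence.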